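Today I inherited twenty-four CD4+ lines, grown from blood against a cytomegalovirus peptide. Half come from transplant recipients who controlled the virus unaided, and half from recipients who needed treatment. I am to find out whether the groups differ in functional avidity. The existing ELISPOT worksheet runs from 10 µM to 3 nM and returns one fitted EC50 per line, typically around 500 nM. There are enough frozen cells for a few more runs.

Each well's count is the sum of spots from many clones, each with its own sensitivity. I can sketch the fractional response at dose C as f × C/(C + K1) + (1 − f) × C/(C + K2). Suppose a fraction f = 0.1 has midpoint K1 = 0.5 nM, and the rest have K2 = 500 nM. That tenth only moves the EC50 to about 400 nM, yet the dose giving 5% of maximum drops roughly fiftyfold. Stopping at 3 nM and fitting one sigmoid could hide those cells, so I need to follow the response until it disappears.

First, I will assay every line at its first doubling and check that specific-cell frequencies are similar.

Second, I will use 10,000, 3,000, 1,000, 300, 100, 30, 10, 1, 0.1 and 0.01 nM, going lower if pilot lines still respond at 10 pM. I must see a few percent of maximum, so I will start with 30,000 cells per well in duplicate, plus several wells without peptide.

Third, I am fixing my primary readout now. It is the lowest dose with unsubtracted counts at least twice background, about five excess spots, and positive doses above it.

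Fourth, I will compare groups by Mann–Whitney, tying any lines still positive at the bottom. I will also inspect the raw curves and give EC50 as a secondary result.

Fifth, I must exclude response size as the explanation, since at unit slope a doubled response halves the endpoint. Backgrounds must be comparable, and the tails must persist once I scale each curve to its top.

Finally, I will repeat some titrations. If a matching tetramer exists, I will titrate it too, recording the lowest concentration staining twice as many cells as a control tetramer. The evidence behind this plan is thin, and my antigen may yield no tail, so these checks matter.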